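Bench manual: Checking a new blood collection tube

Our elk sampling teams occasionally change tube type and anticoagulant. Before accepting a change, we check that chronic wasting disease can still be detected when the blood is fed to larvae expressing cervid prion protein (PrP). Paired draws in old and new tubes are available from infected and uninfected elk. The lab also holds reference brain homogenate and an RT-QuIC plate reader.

The customary check is to spike blood with infected brain and recover seeding from fly heads, but this only shows that brain remains detectable. An infected animal's own blood can accelerate climbing loss and death with no detectable fly seeding.

1. Use blood from confirmed infected elk as the positive material, because a spike cannot represent it.
2. Give each tube type its own uninfected control, matched for fraction and storage, since additives might affect flies. Include buffer too.
3. Feed every preparation to PrP larvae and non-PrP larvae with the same driver, to separate PrP-dependent harm from chemical toxicity.
4. Follow adult climbing and deaths. Fit one climbing slope per vial, as repeated readings are not independent.
5. Provisionally accept the tube if infected blood still significantly steepens decline only in PrP flies, to a similar degree as with the old tube. Negative fly RT-QuIC is no reason for rejection.
6. Verify with separate, blinded donors, because this assay has little validation and performance with your elk samples cannot be assumed.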